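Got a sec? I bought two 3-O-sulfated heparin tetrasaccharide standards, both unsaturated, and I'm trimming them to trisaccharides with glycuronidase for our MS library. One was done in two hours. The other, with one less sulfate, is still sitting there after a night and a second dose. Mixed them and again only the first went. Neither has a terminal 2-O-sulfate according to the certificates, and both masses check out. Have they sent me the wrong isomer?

Probably not. My first bet is a correct standard that the glycuronidase handles poorly. A terminal 2-O-sulfate blocks the enzyme, but 3-O-sulfated tetrasaccharides often resist without one, at least with the Flavobacterium enzyme. Your mixing experiment rules out dead enzyme and an inhibitor in the vial, which leaves two main possibilities:

1. It is a poor substrate. The enzyme prefers a 6-O-sulfate on the neighboring glucosamine, so compare the certificates to see whether that is the missing sulfate. That would be a likely explanation, though having it doesn't guarantee cleavage.

2. It really has a terminal 2-O-sulfate, which intact mass can't distinguish from a sulfate elsewhere. Ask the supplier how the positions were assigned and for that lot's proton NMR. The terminal H4 lies near 5.8 ppm when unsulfated and near 6.0 when 2-O-sulfated.

The most direct bench test is to treat a small aliquot with the bacterial 2-O-sulfatase for unsaturated ends, spiking in trisulfated disaccharide as a control. If your standard loses 80 Da and shifts in retention, it is the wrong isomer and you should ask for a replacement, even if the product still resists glycuronidase. If only the control shifts, the certificate is probably right. Cross-check by diode array, running both standards and the disaccharide untagged under identical conditions: a terminal 2-O-sulfate moves the maximum near 232 nm about 2 nm lower.

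If the certificate holds, I'd remove the unsaturated residue with mercuric acetate. Typical conditions are 10 to 35 mM reagent at pH 5 for 10 to 30 minutes at room temperature. Try it first on the cooperative standard, so you can compare the product with your enzymatic one. It is highly toxic and needs its own waste stream. Remove the mercury on cation exchange resin, neutralize promptly and desalt before MS, where you should see a loss of 158 Da. Avoid heat and alkali, which degrade 3-O-sulfated reducing ends.

If mercury isn't an option, search your overnight run for the trisaccharide. A trace above the untreated control makes tenfold more enzyme worth trying, and partial conversion may be plenty for a library spectrum.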